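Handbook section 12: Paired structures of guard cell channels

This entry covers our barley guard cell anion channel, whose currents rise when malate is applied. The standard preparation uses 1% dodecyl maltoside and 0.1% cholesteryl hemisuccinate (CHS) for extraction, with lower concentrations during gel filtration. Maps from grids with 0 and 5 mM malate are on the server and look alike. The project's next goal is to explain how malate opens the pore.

1. Look for sterols touching the binding-site arginines, because the succinate of CHS can take malate's place and apparently keep lipids plugging the pore.
2. Above all, purify again with no CHS in any buffer. Adding malate may fail because micelles concentrate the competitor.
3. Prepare grids at both malate concentrations to isolate the ligand's effect.
4. Run symmetry-free classification on pore and fenestration contents, since consensus maps blur plugs.
5. Pursue voltage or bilayers if the classes stay unchanged, since support for this mechanism comes from just one channel.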